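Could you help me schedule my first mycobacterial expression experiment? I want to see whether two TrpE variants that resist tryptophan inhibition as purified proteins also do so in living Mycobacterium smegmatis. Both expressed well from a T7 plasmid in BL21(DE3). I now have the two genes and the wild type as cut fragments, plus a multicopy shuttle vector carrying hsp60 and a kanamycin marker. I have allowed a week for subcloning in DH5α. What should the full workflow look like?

The main change I recommend is to send the variant ligations directly into M. smegmatis. Your T7 plasmids kept the genes largely quiet until induction, whereas hsp60 runs continuously in E. coli. You could get the wild type from DH5α and never get either variant, probably because they consume chorismate or accumulate anthranilate unchecked. Do not rely on rich medium or the absence of the second subunit for protection.

1. Make electrocompetent M. smegmatis before you ligate. Only the wild-type construct should depend on DH5α.

2. Use directional ends or dephosphorylated vector, since sorting through empty clones is slow in mycobacteria. Include a ligation with vector alone.

3. Exchange the variant ligations into water and electroporate most of each. Begin with a 0.2 cm cuvette, 2.5 kV, 25 µF and 1,000 Ω.

4. After recovery, plate every bit on 25 µg/mL kanamycin, because you will get far fewer transformants than with intact plasmid. Incubate for three to five days.

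5. Run colony PCR with one primer in the vector and one in trpE. This establishes orientation and ignores the chromosomal copy. Screen more colonies if the vector-only background is high.

6. Amplify the promoter and entire insert from positives, then digest and sequence the products. Recovering the plasmids through E. coli would expose them to the very selection you avoided.

7. Test fluoro-anthranilate susceptibility without tryptophan in the medium. Resistant alleles are dominant and should lower susceptibility, while the wild-type construct should resemble empty vector.

This advice has a narrow basis in BCG, and toxicity has not been shown directly. To check it, put the leftover ligations into DH5α. Recovering wild type alone suggests selection against the variants, and any rare variant clone needs full sequencing. If wild type fails too, troubleshoot your ligation and cells first.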